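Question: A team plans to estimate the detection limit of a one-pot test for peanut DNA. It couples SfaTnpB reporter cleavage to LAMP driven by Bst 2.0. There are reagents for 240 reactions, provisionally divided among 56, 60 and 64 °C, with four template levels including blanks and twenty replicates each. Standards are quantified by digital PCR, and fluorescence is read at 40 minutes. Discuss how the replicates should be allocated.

Model answer: Uncertain copy numbers often undermine detection limits, but digital PCR has dealt with that here.

The allocation, however, commits everything to conditions inherited from one member of a coupled pair. Where the other member is more fragile and magnifies whatever it receives, the joint optimum can fall outside that window, and replication cannot reveal an optimum that was never sampled. All three temperatures favour the polymerase over SfaTnpB. The team risks spending 240 reactions on dark tubes or a needlessly poor limit.

With Bst 3.0, SfaTnpB detects best at 46–48 °C, under both its own heat limit and the standard LAMP window, since very little amplicon suffices. Bst 2.0 may cope differently with cooling, so a pilot should come first.

Assign 42 reactions to seven temperatures from 42 to 54 °C, each with three 1,000-copy tubes and three blanks, judged by reporter signal. Use twelve to test cleavage on heat-inactivated amplicon alone, with primers, with polymerase and with both, and dilute anything inhibitory. Spend about 100 on adjusting the mix and comparing the cooler temperatures across template dilutions. Reserve 80 for the twenty-replicate series, at the temperature that consistently detects the lowest input with negative blanks.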